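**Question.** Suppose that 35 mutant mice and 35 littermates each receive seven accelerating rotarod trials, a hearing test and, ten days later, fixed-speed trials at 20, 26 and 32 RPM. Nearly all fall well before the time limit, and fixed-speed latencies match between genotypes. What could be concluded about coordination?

**Model answer.** A ceiling effect is excluded because the mice fall before the limit. However, the challenge is familiar, and responses often shrink with exposure, probably through adaptation. Lung cells dosed with chromate for weeks show a similar pattern, for unknown reasons: they can contain less chromium than on day one.

Here the accelerating trials supply the exposure. Although both genotypes practise equally, mutants may gain more, enough to conceal a deficit at all three speeds. "Normal coordination" would therefore overstate the finding, though no hidden deficit is proved.

Conclude only that latencies did not differ detectably in previously trained mice, with compensation not excluded. Then test naive littermates of the same age, or give these mice a rapidly reversing rod alongside the familiar test. A deficit confined to naive mice or the new task would suggest compensation, while normal performance there would support preserved coordination.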